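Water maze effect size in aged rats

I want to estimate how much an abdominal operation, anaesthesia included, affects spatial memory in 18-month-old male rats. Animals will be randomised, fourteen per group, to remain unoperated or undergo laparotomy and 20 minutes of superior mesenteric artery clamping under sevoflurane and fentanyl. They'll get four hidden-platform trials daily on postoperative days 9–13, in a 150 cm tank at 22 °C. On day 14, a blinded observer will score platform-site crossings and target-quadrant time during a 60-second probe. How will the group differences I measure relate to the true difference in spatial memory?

The drugs are the first things that could affect performance without affecting memory, but sevoflurane and fentanyl will have cleared long before day 9. Any lasting cognitive effect of theirs belongs in your estimate, since you have deliberately included anaesthesia. The same applies to inflammation from the clamp, provided you describe the operation as including brief intestinal ischaemia.

The incision and the effort of swimming deserve more thought. A sore or weakened rat covers less distance in 60 seconds and so crosses the platform site less often, even with intact memory. A 10% reduction in speed would cost roughly 10% of crossings, but would have much less effect on the proportion of time spent in the target quadrant. To create a large false deficit, rats would have to remain markedly slow or float a good deal. That is unlikely two weeks after a laparotomy and a 20-minute clamp, by which time the wound should be closed and activity largely restored. Swim speed from the probe recordings will show whether this holds.

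The water also cools and stresses the animals, and old rats regulate their temperature less well. However, 22 °C is within the usual range, the swims are short, and both groups get the same exposure. Cooling would only bias the comparison if operated rats became appreciably colder, for example through substantial persisting weight loss. With normal recovery, and drying and warming between trials, I would expect little difference.

Your measured differences should therefore be a reasonable estimate of the operation's effect on spatial memory at about two weeks, without a large systematic bias in either direction. Use target-quadrant time, against the 15 seconds expected by chance, as the main measure, and treat crossings as support because they are sparse and more sensitive to speed. The probe reflects both learning and retention, so read it alongside the training curves.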